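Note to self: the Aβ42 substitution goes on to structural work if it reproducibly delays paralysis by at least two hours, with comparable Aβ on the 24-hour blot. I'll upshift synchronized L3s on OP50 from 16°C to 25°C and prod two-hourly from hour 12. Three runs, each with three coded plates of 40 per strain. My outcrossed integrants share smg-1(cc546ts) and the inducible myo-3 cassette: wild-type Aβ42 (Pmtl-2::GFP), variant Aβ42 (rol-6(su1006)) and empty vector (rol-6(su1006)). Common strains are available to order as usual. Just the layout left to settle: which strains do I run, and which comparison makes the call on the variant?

Paralysis is scored by how a worm moves when prodded, so anything else that changes movement can change the recorded time. The variant carries rol-6(su1006), which twists the cuticle and makes animals roll, whereas the wild-type Aβ42 strain carries an intestinal GFP marker and crawls normally. Between these two, the substitution and the locomotor phenotype change together. Rollers could meet the paralysis criterion earlier or later at the same muscle damage, and a shift of just one scoring interval could create or conceal the required delay.

Coding the plates cannot remove that risk, because rolling is visible, and three runs would simply repeat any bias. Comparable blots address Aβ dose but say nothing about movement. The empty vector shares the variant's marker, but it should barely paralyze, so it cannot show how rolling shifts the onset of Aβ paralysis or supply a correction.

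Other concerns are better covered. The shared smg-1 allele and cassette give a common induction mechanism, synchronization limits stage differences, and outcrossing reduces unlinked background mutations. Separate integrants can differ in expression, but the 24-hour blot already tests that.

What is missing is a roller expressing wild-type Aβ42. The standard strain CL4176 has smg-1(cc546ts), inducible myo-3-driven Aβ42 and the rol-6 marker, so filling the gap requires no new integrant. Its Aβ level need not match the variant's, which means the existing blot criterion must apply to this new pair. If the variant has clearly less Aβ, a delay would not establish lower toxicity and would not qualify.

Order CL4176, outcross it as the others were, and run it alongside the variant and the empty vector, keeping the planned three runs of three coded plates of 40. The GFP strain can be left out, and the empty vector serves only to show background paralysis in rollers. The call rests on the variant versus CL4176, using the difference in median paralysis time within each run. The substitution advances if that delay is reproducibly at least two hours with comparable Aβ.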